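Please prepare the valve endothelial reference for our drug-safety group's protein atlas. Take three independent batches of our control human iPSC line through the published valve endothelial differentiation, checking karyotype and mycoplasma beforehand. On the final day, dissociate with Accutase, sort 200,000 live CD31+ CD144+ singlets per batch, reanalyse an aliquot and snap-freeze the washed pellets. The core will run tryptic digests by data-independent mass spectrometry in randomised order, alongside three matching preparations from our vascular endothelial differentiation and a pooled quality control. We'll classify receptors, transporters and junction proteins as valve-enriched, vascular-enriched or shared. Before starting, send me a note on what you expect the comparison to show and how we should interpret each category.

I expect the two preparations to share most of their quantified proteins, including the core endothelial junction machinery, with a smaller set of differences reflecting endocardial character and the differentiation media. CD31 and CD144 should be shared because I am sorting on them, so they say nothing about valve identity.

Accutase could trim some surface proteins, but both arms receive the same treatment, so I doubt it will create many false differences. Reanalysis will only confirm that I collected what I gated on. What else could pass that gate? Vascular endothelium certainly would, since I use the same markers to collect it in the other arm. Differentiations often give mixed fates, so the valve cultures may contain some, though I cannot say how much. A digest averages all the cells, which could make a vascular junction protein look shared and weaken a real valve difference in all three batches.

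My note will propose single-cell RNA sequencing on an aliquot of each sorted batch, compared with valve, chamber and vascular cells in human fetal heart data. If there is a substantial vascular population, I will use those profiles to choose surface markers and pilot a further sort before we submit pellets.

Until then, valve-enriched and vascular-enriched will describe differences between cultures that may understate those between subtypes. Shared will mean only that both preparations contain similar amounts, without establishing that valve cells make the protein.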